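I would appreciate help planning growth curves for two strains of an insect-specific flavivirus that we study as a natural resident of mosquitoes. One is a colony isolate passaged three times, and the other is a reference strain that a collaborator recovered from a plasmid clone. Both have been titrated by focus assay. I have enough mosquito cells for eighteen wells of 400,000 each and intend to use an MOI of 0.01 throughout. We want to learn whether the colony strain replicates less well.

Divide those wells among three doses, in triplicate for each strain: 400, 4,000 and 40,000 focus-forming units. Commit now to the first, MOI 0.001, as your main test. Passage may have added untitrated interfering particles, and 0.01 can deliver enough to make a healthy strain seem weak.

Test log titers for a strain-by-dose interaction, allowing for repeated sampling. Matching curves at 0.001 with a shortfall above it suggest a stock artifact, whereas a consistent shortfall favors a real difference. That anchor rests on limited evidence, so recheck both extremes with a separately prepared stock.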